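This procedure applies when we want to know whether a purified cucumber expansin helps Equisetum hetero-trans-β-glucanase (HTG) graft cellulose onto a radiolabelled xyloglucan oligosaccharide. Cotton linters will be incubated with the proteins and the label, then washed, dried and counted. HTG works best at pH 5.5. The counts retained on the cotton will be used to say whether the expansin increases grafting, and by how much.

A quick test at pH 5.5 could write off an expansin that works. The bacterial expansin EXLX1 gives HTG no significant help at that optimum, yet stimulates it most at 4.5 and moderately at 6–6.8. That pattern is not established for the cucumber protein, but extra pH values are cheap.

1. Include pH 4.5, 5.5 and 6.5 in the first run. This step matters most, because it covers enhancement on either side of the optimum.
2. Measure pH in mock mixtures, since the protein stocks bring their own buffers.
3. Choose an HTG dose and incubation time that keep product formation linear at all three values, because a plateau conceals differences in rate.
4. Prepare triplicates with and without expansin at each pH, giving the controls its storage buffer. HTG's baseline changes with pH, so one control cannot serve throughout.
5. Subtract inactivated-enzyme blanks to discount label that merely sticks.
6. Report the difference and the ratio at each pH, since low baselines inflate ratios. Pursue the expansin wherever it clearly adds product, and if it adds none, record no enhancement at these three values.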